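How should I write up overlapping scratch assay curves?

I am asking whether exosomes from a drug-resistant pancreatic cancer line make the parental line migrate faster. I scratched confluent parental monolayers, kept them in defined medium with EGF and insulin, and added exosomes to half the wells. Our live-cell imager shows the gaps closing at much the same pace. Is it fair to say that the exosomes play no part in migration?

That claim could be a false negative. Your monolayers supply their own exosomes and have ample growth factors, so their response may already be at its ceiling. Find a GW4869 dose that cuts vesicle release per cell without harming viability over the full assay. Then cross inhibitor or matched DMSO with donor exosomes or plain liposomes, keeping the drug present. Your key number is closure with inhibitor plus exosomes minus closure with inhibitor plus liposomes. A reproducible gain shows that the exosomes support migration when secretion is reduced, although it does not show that they accelerate untreated cells.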